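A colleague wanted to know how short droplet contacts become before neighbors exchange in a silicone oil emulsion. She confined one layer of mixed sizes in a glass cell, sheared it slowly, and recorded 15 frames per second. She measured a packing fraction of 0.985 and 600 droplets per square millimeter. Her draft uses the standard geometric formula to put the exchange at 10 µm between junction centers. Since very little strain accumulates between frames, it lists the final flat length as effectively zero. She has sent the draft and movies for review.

Replace the calculated threshold with one measured from the movies, taking a flat length of one junction width as the starting expectation. The 10 µm figure assumes smooth shrinkage until the junctions meet. Contacts in a dense, confined layer can instead vanish abruptly from a finite length. A small strain per frame does not exclude this, because one contact can move much faster than the imposed shear suggests.

For many exchanges, tabulate flat length, junction width and the distance between junction centers, frame by frame. Report all three at the start of rapid collapse. Repeat at a higher frame rate and a different shear rate, since the last image alone gives only a rough size. The one-width expectation has been established in just one emulsion system and needs this check.

If a finite length remains, do not cite it as evidence of adhesion, since non-adhesive droplets behave this way too. I would also skip vertex simulations here. At this packing, doubling the cutoff to 20 µm would exceed their reliable range of about 0.3/√ρ, or 12 µm at her number density ρ.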